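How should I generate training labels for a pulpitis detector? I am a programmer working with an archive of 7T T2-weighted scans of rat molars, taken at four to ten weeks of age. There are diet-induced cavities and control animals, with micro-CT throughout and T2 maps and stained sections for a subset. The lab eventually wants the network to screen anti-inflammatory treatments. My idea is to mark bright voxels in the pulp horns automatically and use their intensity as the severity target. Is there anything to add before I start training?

Change the labels first, or you will train a detector of normal anatomy. Almost every healthy molar at these ages has a bright horn, and a horn under moderate decay looks about the same. As inflammation advances, the bright territory grows without a detectable gain in peak intensity. At an exposure, where inflammation is worst, the tissue turns locally dark. Your severity target could therefore reward a treatment that lets teeth get worse.

Start by attaching a micro-CT stage to every tooth: sound, middle-third dentin, inner-third dentin or exposed. Separate scans taken before six weeks, when root apices may still be open. Build an age-matched reference of horn brightness from the sound teeth.

Next, have annotators scroll through adjoining slices and choose among "normal appearance," "extended coronal brightness" and "dark zone at exposure." This is the change that matters most. Horn-only brightness belongs in the first class even when there is a cavity above it. That class will contain some mildly inflamed teeth, so do not rename it "healthy."

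If you want an intensity feature, compute the pulp maximum just beneath the lesion over the deep masseter maximum in that slice. Means are too sensitive to dentin at the mask edge, and a large mask lets bright neighbors override a dark zone. Check on the T2 maps that muscle does not drift with age or animal.

For a continuous target, you could divide the number of coronal pulp voxels above a muscle-normalized threshold by all coronal pulp voxels. Let sound controls set the threshold and normal range. This still needs validation, and dark zones need their own flag.

Split the data by animal, require held-out sound teeth to test negative, and compare predictions with CD43 and CD68 staining. The underlying evidence is slim, with no established sensitivity or specificity. Any treatment claim about early pulpitis will still need histology.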